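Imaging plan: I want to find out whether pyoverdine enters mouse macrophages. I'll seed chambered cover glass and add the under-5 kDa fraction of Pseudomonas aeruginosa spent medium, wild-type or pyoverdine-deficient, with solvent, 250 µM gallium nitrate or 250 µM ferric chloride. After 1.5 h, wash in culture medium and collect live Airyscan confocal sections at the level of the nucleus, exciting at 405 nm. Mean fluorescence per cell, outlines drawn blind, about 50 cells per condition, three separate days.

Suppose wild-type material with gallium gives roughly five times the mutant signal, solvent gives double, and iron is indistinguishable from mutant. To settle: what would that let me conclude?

That result would support pyoverdine entering the macrophages within 1.5 h, both as supplied and with gallium present. It would not rank uptake across the three conditions.

Could the signal just be pyoverdine left on the cell surface? It is small and water-soluble, so loosely associated material should wash away. More importantly, an Airyscan section is under roughly a micrometre thick, while a macrophage is several micrometres deep at the nucleus. The top and bottom membranes are largely excluded, and any surface coating would appear as a thin rim, readily distinguished from fluorescence in the cell body in the images I am already collecting. Surface binding is therefore unlikely to be mistaken for entry.

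The matched mutant fractions account for cellular autofluorescence and other fluorescent material in the spent medium, so the excess can reasonably be assigned to pyoverdine.

The metal pattern fits its chemistry. Gallium-bound pyoverdine is brighter than the free molecule, whereas ferric iron quenches it. Fivefold versus twofold therefore need not mean that gallium increases uptake. Likewise, background signal with iron does not mean that entry is blocked, because the iron complex would be dark wherever it was. That loss of signal does strengthen the identification of the fluorophore.

I will report cell-interior pyoverdine fluorescence, enhanced by gallium and quenched by iron, using the three days as replicates. Entry here includes uptake into endocytic vesicles.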